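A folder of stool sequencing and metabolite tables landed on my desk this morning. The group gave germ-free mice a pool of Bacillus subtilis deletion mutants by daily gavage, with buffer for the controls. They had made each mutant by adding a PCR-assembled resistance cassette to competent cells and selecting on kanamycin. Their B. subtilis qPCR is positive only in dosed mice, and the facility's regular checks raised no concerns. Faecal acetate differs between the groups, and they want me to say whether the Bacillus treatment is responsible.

My first question with any mutant pool is whether making it involved another live bacterium. When DNA is delivered by mating, the E. coli partner can get through the selection plates, despite the antibiotic and the omission of its required diaminopimelic acid, and end up in the mice. A Bacillus assay would miss it, and acetate is just the sort of thing it would change. I would then need to test the dose and the stool for that partner.

These mutants, though, were made by handing PCR products to competent cells. There never was a donor strain, so I can set that concern aside and analyse the experiment as designed.

I'll normalise acetate to stool mass, check that samples were collected at the same interval after dosing, and estimate the group difference with cage accounted for. If it stands up, I'll report it as an effect of daily dosing with the B. subtilis pool. The qPCR and the facility records give me the supporting evidence I need.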